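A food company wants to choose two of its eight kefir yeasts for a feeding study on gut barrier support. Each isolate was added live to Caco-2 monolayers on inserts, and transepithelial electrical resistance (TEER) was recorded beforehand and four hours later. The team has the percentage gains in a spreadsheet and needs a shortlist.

Ranking these gains could promote an isolate that opens junctions. TEER reflects everything between the electrodes, and live yeast raise it nonspecifically for roughly six hours, possibly by accumulating on the cells. Each gain therefore combines a junction change with an unknown yeast contribution, which can outweigh a loss.

Shortlist by dye passage instead. Add Lucifer Yellow apically with each isolate, and read basal fluorescence initially and hourly for at least seven hours. Divide each fluorescence increase by that of yeast-free controls. Favor ratios reliably below one, and reject isolates reliably above it.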